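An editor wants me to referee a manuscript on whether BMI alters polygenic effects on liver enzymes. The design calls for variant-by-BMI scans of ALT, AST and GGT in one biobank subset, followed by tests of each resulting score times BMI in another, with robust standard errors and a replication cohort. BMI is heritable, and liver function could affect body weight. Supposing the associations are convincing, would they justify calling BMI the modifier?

Multiplying the interaction score by measured BMI is customary, but it also gives significant results when a sizeable interaction runs from enzyme to BMI. In that case BMI contains g×enzyme for some genetic value g, the score absorbs g, and the product includes approximately g²×enzyme. Naturally that covaries with the enzyme. I wouldn't expect their robust errors or second cohort to expose this.

My main request will be to substitute BMI's additive score, which is free of g×enzyme. With discovery weights for that score and the enzyme's two scores, the target model becomes:

enzyme ~ S_add + BMI + S_int + S_int×S_BMI + covariates

They should also redo the scans and test with BMI as the outcome, correcting across all six tests. Even a one-way result would merit cautious wording, as a real reverse effect might go undetected.

Enzyme levels are skewed, so I also want simulations on their genotypes that match skew, heritabilities, correlation and residual variance, under no interaction and each one-way interaction. I'll recommend major revision, with the directional claim dropped unless those show about 5% false positives and useful power both ways.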